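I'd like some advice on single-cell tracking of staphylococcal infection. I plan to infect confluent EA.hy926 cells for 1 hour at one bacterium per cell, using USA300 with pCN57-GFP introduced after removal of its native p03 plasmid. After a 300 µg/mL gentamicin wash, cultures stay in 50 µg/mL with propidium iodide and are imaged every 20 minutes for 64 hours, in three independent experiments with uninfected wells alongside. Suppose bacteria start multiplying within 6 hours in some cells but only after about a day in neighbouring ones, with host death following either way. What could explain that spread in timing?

I start with what this kind of tracking relies on: fluorescence must follow the bacteria, and the antibiotic must confine growth to the inside of cells. S. aureus suits it reasonably well, since it readily invades endothelial cells, and a flat monolayer lets me follow individual hosts.

Could removing p03 and adding GFP have made the strain unrepresentative? That plasmid chiefly carries antibiotic resistance, while the main adhesins, the agr system and the factors for phagosomal escape are chromosomal. GFP may impose a modest growth cost, but all the bacteria share the construct. To create a gap of about 18 hours, the burden would have to differ enormously between them, which is unlikely. Plasmid loss would produce dark bacteria, not a late expansion of green ones.

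Could the late cells instead be newly infected by bacteria from dying neighbours? With 50 µg/mL gentamicin continuously present, released bacteria should mostly be killed. Occasional rapid transfer is possible, but I can check it in the same movies by tracing each late cell back to see whether it held a fluorescent focus from the start.

That leaves real differences between individual infections. At one bacterium per cell on average, some cells take up a single coccus and others a cluster. Bacteria enter in different physiological states, and their compartments differ in acidification and maturation. Those differences affect when agr signalling switches on and when phenol-soluble modulins help the bacteria escape to the cytosol. One or two extra starting bacteria would save only a doubling or two directly, but could matter more by triggering that switch sooner.

My likeliest reading is therefore genuine heterogeneity in intracellular lag: some bacteria escape and multiply early, while others remain vacuolar or dormant for about a day before resuming growth and killing the host. I would go ahead, recording initial load, growth onset and propidium iodide entry for each cell. An escape or agr reporter would then show which step sets the delay.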